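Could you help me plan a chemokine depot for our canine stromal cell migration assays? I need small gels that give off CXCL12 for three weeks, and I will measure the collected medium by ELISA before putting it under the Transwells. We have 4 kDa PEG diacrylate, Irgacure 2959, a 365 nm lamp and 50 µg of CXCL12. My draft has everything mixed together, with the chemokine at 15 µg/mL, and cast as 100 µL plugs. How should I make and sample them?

Add the CXCL12 after the plugs are cured and washed. Curing radicals probably damage or tether a limited amount of protein, and at 15 µg/mL that could be nearly your whole dose. CXCL12 is positively charged, so a negatively charged gel should take it up and slow its exit.

1. Dissolve Irgacure at 0.5% w/v in PBS at 70 °C in the dark. Once it is cool, add 10% PEG diacrylate and 5% 3-sulfopropyl acrylate potassium salt (SPAK).
2. Cast the plugs without protein and illuminate for ten minutes with oxygen excluded.
3. Wash each in 5 mL PBS for five days at 37 °C. They will gain roughly 60% in weight.
4. Sterilise them, then rinse three times.
5. Soak each in 500 µL of CXCL12, initially 2 µg/mL, for 24 hours at 37 °C. Include a tube without a plug, and keep the leftover solutions and any later rinses.
6. Move each plug into 2 mL of serum-containing medium. Collect and replace all of it at 2, 4 and 6 hours, daily through day five, and then every two to five days.
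7. Calculate uptake as the mass offered minus the mass in the soak and rinses, correcting for losses in the plug-free tube. Sum concentration times collected volume and divide by uptake to get the fraction released.
8. Check whether each interval supplies enough for migration. Change the soak concentration to adjust dose, and SPAK to adjust duration.
9. Compare migration towards late samples with migration towards equally concentrated fresh CXCL12 and blank-plug medium.

The evidence for sustained release covers only IL-4 in vitro, so pilot a few plugs with CXCL12 at its working concentration, with and without SPAK. A concentrated substitute protein could hide the very losses you need to detect.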